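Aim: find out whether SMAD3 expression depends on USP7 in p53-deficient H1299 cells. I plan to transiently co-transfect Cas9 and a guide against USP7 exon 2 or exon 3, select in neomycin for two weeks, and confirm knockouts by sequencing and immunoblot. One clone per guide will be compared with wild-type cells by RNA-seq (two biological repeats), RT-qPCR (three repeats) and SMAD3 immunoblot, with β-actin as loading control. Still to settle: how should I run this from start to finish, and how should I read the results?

The obvious reading is that if SMAD3 mRNA and protein fall in both knockouts, SMAD3 expression depends on USP7, by a route that doesn't need p53.

To get there, I'll transfect each guide separately, select until untransfected cells have died, and expand single clones. I'll keep clones with frameshifts in all alleles and no detectable USP7. These will grow without drug for several passages before I harvest them alongside wild-type cells, at matched density and in the same serum. RNA-seq will give the broad pattern, RT-qPCR on three separate cultures will size the SMAD3 change, and immunoblots in the linear range, normalised to β-actin, will show whether protein follows. Each clone gets its own comparison with wild type, since its repeats only measure variation between cultures.

Could an off-target cut or an odd clone give the same result? The guides have different sequences, so they are very unlikely to share an off-target site, and transient delivery limits Cas9 exposure. Clones do vary, which could explain a small shift or a change in just one line. To mimic a large shared effect, though, two independent clones would both have to be outliers for this particular gene, named in advance, in the same direction. Neomycin selects for the resistance marker, with no evident reason to favour unusual SMAD3 levels, and will be long gone by harvest.

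The two-guide design is therefore adequate, and the straightforward reading holds. A change in only one clone shouldn't be credited to USP7, no change in either argues against dependence, and a rise in both suggests that USP7 restrains SMAD3. Lower protein with unchanged mRNA points to translation or protein stability. A clear fall in both mRNA and protein in both clones means that USP7 helps maintain SMAD3 expression in H1299 cells, directly or indirectly.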